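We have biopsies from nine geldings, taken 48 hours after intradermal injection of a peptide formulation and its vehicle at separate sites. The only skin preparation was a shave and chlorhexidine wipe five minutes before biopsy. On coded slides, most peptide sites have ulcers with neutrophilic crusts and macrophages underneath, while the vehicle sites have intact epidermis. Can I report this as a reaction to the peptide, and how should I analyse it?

Yes, the ordinary paired comparison is appropriate. Preparation complicates equine histology when skin is shaved and scrubbed days before sampling, because microscopic ulcers and inflammation can then be present even at normal-looking control sites. Your preparation came five minutes before biopsy. That is far too little time to build a cellular crust or recruit macrophages, and your intact vehicle sites support that reading.

Treat the horse as the unit of analysis. Tabulate ulcer presence at the peptide and vehicle site for each gelding, and apply an exact McNemar test to those pairs. Keep the slides coded while grading the epidermis, papillary dermis and reticular dermis separately. For each layer, subtract the vehicle grade from the peptide grade and use a sign test. With only nine animals, show every pair as well as the summary.

Describe the width and depth of the ulcers and the cells beneath them. You can then report local ulcerative inflammation attributable to the peptide formulation at this dose, 48 hours after injection.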